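Overnight culture in defined medium is meant to prepare *Streptococcus agalactiae* for growth measurements. Yet it can favour mutants of a fatty acid regulator, FabT, possibly because the medium lacks fats. In general, a preparatory growth step can decide which genotypes reach the experiment.

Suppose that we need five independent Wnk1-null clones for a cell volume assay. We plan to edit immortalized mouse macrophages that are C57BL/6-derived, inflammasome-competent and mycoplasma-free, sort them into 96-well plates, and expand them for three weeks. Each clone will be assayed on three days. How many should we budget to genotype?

Here too, growth comes before inspection, so the count depends on survival as well as editing.

| Part | Bacteria | Macrophages |
|---|---|---|
| Growth step | Preculture | Cloning |
| Disfavoured type | Wild type | Wnk1 null |
| Favoured type | FabT mutant | Cells retaining WNK1 |
| Suspected pressure | Missing fats | Inflammasome-driven death |

Without WNK1, ion loss promotes NLRP3 activation, which probably kills the cells. A budget based on editing efficiency could therefore deliver no replicates. The bacterial preculture can be moved to rich broth, but here the apparent pressure lies inside the cell.

**Change the parent before setting the number.** Nulls appear to be selected against while the inflammasome is intact, but make up about a fifth of clones from lines lacking NLRP3, ASC or caspase-1. Use one of those, genotype 40 clones to expect about eight nulls, and confirm them by immunoblot.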